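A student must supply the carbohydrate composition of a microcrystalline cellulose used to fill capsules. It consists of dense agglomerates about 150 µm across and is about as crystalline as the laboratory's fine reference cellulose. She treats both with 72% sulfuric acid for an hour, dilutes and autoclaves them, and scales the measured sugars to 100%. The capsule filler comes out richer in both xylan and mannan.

Question 1. Has she shown that the filler contains more hemicellulose?

She has not. Some coarse, agglomerated celluloses remain partly solid after an hour, probably because acid enters them slowly. Their glucose never fully reaches the supernatant, so the other sugars take a larger share. Scaling to 100% erases the evidence, and similar crystallinity does not guarantee similar dissolution.

Question 2. How should she repeat the measurement?

The changes that matter are ball-milling the filler and swelling it for four hours at room temperature. After milling, she dries it and accurately weighs three portions of about 5 mg. She wets each completely with 50 µL of 72% (w/w) sulfuric acid and mixes occasionally during the swell. She should not assume that the same time is harmless at 30 °C. Next she carefully adds 1.45 mL of water and autoclaves for one hour at 121 °C with sugar recovery standards. She centrifuges, inspects for a pellet and analyses the supernatant.

Each polymer's percentage is 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional recovery of the standard). The anhydro factor is 0.90 for glucose and mannose and 0.88 for xylose.

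Question 3. How will she know whether it worked?

The percentages should add up to nearly 100. Because the evidence for four hours is narrow and does not separate milling from time, she should also run one-hour portions, with the fine reference as a control. Higher glucose with level xylose and mannose shows that an hour was inadequate. Those two sugars are expected to survive, but a drop in xylose would indicate degradation. Some 6–7% of the mass may still elude her. She should report that gap and check lignin and extractives before calling it undissolved cellulose.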